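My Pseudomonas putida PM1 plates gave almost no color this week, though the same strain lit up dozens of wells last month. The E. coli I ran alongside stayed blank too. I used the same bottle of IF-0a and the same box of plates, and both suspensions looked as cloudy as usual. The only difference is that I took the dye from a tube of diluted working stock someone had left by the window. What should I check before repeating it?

The dye is by far the likeliest cause, since two different species failed together. Tetrazolium dyes are light sensitive, and if you added diluted stock at the volume meant for the 100X concentrate, you also had far too little. It could even have been the wrong dye mix.

Take an unopened or properly stored Dye Mix A and use it at 1X final. Before spending more plates, set up E. coli in IF-0a with about 0.2% glucose, in one tube with the old dye and one with the new. Incubate overnight at 37°C. Purple with only the new dye settles it.

If both stay blank, try fresh IF-0a and check the incubator temperature. Keep your own dye aliquots labeled with their concentration, refrigerated and wrapped in foil.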